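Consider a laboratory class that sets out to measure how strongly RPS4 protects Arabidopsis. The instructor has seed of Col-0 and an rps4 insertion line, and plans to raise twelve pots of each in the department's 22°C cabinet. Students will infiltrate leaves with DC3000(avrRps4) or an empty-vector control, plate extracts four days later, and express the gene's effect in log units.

Set the cabinet to 24°C for both growth and infection, and verify it at rosette level. At 22°C, students may find no effect, because other defenses, including Columbia's SNC1, make up for the missing receptor. Two degrees warmer, the mutant can lose all protection while Col-0 keeps it.

For each line, subtract the mean log10 avrRps4 count from the control's. The Col-0 value minus the mutant value measures RPS4's contribution at that temperature.

Experience varies among laboratories, so rehearse at both settings before class, and never infer redundancy from 22°C alone.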